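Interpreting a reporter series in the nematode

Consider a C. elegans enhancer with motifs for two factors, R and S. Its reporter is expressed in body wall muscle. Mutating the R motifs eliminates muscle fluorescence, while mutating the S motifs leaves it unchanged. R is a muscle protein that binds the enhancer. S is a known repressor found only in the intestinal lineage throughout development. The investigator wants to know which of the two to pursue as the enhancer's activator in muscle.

S is never present in the cells being scored. When two factors share a nucleus, essential sites may work by blocking a repressor whose own sites seem inert, and only the double mutant reveals this by restoring expression. Here, muscle contains no S for R to block, so that construct is unnecessary.

Read the single mutants in the usual way. Normalize muscle fluorescence to a reference imaged in the same session, compare each mutant with wild type, and pursue R as the likely activator. The S motifs are dispensable in this tissue.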